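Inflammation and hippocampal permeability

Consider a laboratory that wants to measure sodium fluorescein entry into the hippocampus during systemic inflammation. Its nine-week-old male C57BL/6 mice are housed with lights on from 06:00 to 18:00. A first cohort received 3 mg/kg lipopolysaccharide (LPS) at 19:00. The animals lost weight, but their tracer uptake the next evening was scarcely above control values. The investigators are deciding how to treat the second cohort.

Give 2 mg/kg LPS intraperitoneally at 19:00 on each of two successive evenings, and assay at 19:00 on the third. Repetition generally yields reproducible leak at little cost in survival. Increasing a lone injection may never achieve both, since by 5 mg/kg, where some leak appears, animals also begin to die. Why a second exposure helps is unknown.

Use one lot of O55:B5 LPS at 0.5 mg/mL in PBS. A mouse weighing 25 g on the first day therefore receives 100 µL each time. Inject under red light, treat controls with PBS, and observe humane endpoints. Retain the evening hour, as morning treatment produces little hippocampal leak.

For the assay, administer 100 µL of 100 mg/mL fluorescein subcutaneously. Collect serum and perfuse under anesthesia 45 minutes later. After extraction and dilution correction, uptake (µL/g) equals tracer per gram of hippocampus divided by tracer per microliter of serum.

Support for this regimen is narrow, and not every laboratory obtains the same outcome. Establish in a small group that treated mice survive and exceed control uptake before scaling up.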